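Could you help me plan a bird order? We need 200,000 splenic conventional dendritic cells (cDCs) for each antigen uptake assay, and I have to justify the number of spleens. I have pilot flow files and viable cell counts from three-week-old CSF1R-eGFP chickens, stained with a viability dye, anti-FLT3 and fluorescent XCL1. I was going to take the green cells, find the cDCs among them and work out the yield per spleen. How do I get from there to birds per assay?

First, regate the pilot without selecting green cells. Plot FLT3 against XCL1 binding, which detects XCR1, on all live singlets, and keep the FLT3-high XCR1-positive cluster. Roughly a fifth of cDCs show little or no eGFP despite normal surface CSF1R, so your route would understate yield and inflate the order. That proportion rests on limited evidence, so check eGFP afterwards in each bird.

Multiply the cluster's fraction of live singlets by viable cells recovered per spleen. Divide 200,000 by that yield, allow for sorting losses, and sort using the same gates.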